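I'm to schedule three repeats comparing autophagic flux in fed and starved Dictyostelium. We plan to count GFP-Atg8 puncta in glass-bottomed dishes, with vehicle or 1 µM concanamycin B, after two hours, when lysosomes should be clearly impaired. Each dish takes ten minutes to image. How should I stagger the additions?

The whole timetable rests on crediting a drug-minus-vehicle difference to one process. A blocker that disturbs something else feeding the readout gets both effects booked to its intended target. S0859, given to neurons to stop bicarbonate transport, also blocks GABA-A receptors, and a vehicle control can't expose that.

My second route would be reporter on aggregates or other membranes. Two hours of this drug can shift counts even without autophagy, probably through such side effects. Any added dots would inflate flux, and repeats would only reproduce the error.

So I'll pilot first, with wild type and an atg1 knockout carrying the same reporter, fed and starved. I'll sample drug and vehicle at 30, 60, 90 and 120 minutes. Impaired lysosomes and reproducible wild-type accumulation set my minimum; the onset of a knockout response sets my maximum, even if inhibition is incomplete. I'll confirm one time that suits both media, then stagger additions by ten minutes so every dish gets that exposure.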